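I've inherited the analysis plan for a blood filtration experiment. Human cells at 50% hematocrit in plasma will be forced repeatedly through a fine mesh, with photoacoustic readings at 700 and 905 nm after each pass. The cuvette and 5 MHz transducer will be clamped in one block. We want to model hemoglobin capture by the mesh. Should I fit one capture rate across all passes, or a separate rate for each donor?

Alignment drift would be most people's first concern, but the clamped block deals with that.

Both models, though, equate lost signal with removed material, during a process that can also break that material open. In a crowded suspension, the response may depend on the particles as well as the pigment they carry. One suggestion is that fewer scatterers mean shorter light paths and less energy deposited near the surface. I shouldn't treat that as proven.

Each pass could shear some cells and send their hemoglobin straight through. The signal would decline smoothly, either model might fit well, and my capture rate would be too high. Apparent donor differences might really be differences in fragility.

Near-infrared photoacoustic hemoglobin in blood this concentrated tracks intact cells, dropping roughly one percent for every percent lysed even when no hemoglobin is removed. I therefore need to separate capture from lysis before choosing a model.

After each pass I'll record volume, spun hematocrit and independently assayed total hemoglobin, using an unspun aliquot for the assay. Capture gets fitted to that hemoglobin balance, allowing for the aliquots taken. For each donor I'll also keep an unfiltered reference, with hematocrit H0 and apparent hemoglobin T0, and make 0–30% lysis standards with clarified lysate. I'll treat H0·T/T0 as intact hematocrit, and interpret the calibrated value of 1 − T/T0 as lysis only where the independent total has stayed constant.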